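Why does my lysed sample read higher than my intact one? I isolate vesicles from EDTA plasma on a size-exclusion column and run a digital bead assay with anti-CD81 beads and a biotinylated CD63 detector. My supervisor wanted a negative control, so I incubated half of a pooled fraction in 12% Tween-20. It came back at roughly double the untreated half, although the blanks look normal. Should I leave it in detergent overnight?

**Best answer:** Switch to sonication. Your beads count anything displaying both CD81 and CD63, and Tween-20 probably breaks each vesicle into several pieces that still do. Signal disappears only when pieces rarely hold both proteins.

Take a fresh aliquot, leave out the detergent, and sonicate for 20 minutes while keeping it cold. Run it beside an equal untreated input and a blank. Expect (sonicated − blank)/(untreated − blank) to approach zero. The timing rests on little data, so try 0, 5, 10, 20 and 30 minutes on your own machine first.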